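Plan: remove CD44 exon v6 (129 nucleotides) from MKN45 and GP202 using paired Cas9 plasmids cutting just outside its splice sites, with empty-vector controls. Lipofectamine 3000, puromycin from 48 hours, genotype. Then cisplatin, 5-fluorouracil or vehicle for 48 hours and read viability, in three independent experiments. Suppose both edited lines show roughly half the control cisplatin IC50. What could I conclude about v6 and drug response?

Let's follow a cell through this. It takes up lipid and plasmid, Cas9 cuts its CD44 alleles, and two days later it meets puromycin. An empty-vector cell shares the transfection and selection but escapes the cuts. Could our edited cell still be responding to DNA damage when cisplatin arrives? That could matter if we dosed straight out of selection. But a few breaks are generally repaired within days, and the plasmid dilutes as cells divide. After genotyping and expansion for three experiments, probably a few weeks, lingering stress is unlikely to halve the IC50 in both lines.

Next, our cell transcribes its shortened gene. Could it lose CD44 altogether? The exon has gone with both splice sites, so the spliceosome should join the neighbouring exons, typically v5 to v7. Since 129 nucleotides is exactly 43 codons, the frame is preserved. We therefore expect CD44 at the surface, lacking just that segment. Substantial loss would require unexpected mis-splicing or a larger deletion. Sequencing the transcript junction and staining for total CD44 and v6 would confirm the intended product.

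Finally, our cell grows into the population we test. If we clone it, its individual quirks come along, and clones can differ twofold in drug response. However, a similar shift in two unrelated lines makes that a less likely explanation than the shared edit.

We can reasonably conclude that removing v6 makes these two gastric cancer lines about twice as sensitive to cisplatin in a 48-hour viability assay. With the remaining CD44 confirmed, that supports a contribution of the v6 segment to cisplatin tolerance. It doesn't identify the mechanism or separate killing from growth arrest, and 5-fluorouracil must be judged from its own curves.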